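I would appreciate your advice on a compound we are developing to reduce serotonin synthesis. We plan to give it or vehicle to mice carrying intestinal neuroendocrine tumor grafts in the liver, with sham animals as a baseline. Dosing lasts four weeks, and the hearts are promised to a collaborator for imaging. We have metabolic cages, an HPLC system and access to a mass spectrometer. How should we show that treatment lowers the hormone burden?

Build your plan around urinary serotonin corrected for creatinine. To show suppression of an excess, you need a marker that rises in untreated tumor-bearing animals. The customary one, 5-HIAA, can remain close to baseline in mice even when there is enough serotonin to accompany valve remodeling. Relying on it could hide the very excess you hope to reverse.

1. Begin with a pilot measuring both analytes in untreated tumor mice and shams. The case for serotonin comes from a single, different model, other laboratories' findings are uneven, and its use for drug response needs your own validation.
2. Use pilot sham urine to choose a dilution and establish the quantification limit. Concentrations will be low even with tumors present.
3. Enroll roughly ten mice per arm to finish with seven after deaths, collection failures and imaging artifacts. A small drug effect will require more.
4. Cage the animals individually for urine collection over the last 24 hours before termination, and freeze the samples promptly.
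5. On assay day, thaw and clarify them at 2,000 × g for ten minutes at 4°C, then lower the pH to 2–3.
6. Measure unconjugated serotonin against 50–5,000 nM standards by C18 HPLC with an electrochemical detector. If you lack that detector, LC-MS/MS with a deuterated serotonin internal standard should serve.
7. Determine creatinine in each sample and report ln[serotonin (nmol/L) ÷ creatinine (mmol/L)]. Confirm that vehicle animals exceed concurrent shams, then compare drug with vehicle. Keep 5-HIAA secondary if the pilot supports that choice.
8. Graph individual values against your collaborator's tricuspid and pulmonary volumes, and check that the left valves are unaffected. Pooling arms cannot establish a dose response. Base any responder cutoff on your controls and confirm it in a fresh cohort.

Record tumor burden too, since nonspecific tumor effects could contribute. Peripheral blood may miss the excess, and cardiac puncture could spoil the promised hearts, so use extra animals for any comparison of right ventricular and peripheral levels.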